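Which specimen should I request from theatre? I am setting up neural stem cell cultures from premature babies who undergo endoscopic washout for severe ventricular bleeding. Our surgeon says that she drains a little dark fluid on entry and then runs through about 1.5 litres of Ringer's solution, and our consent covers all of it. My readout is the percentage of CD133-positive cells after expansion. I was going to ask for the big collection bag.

Request that first dark fluid, drawn gently into its own syringe before irrigation starts, and culture it alone. Although the bag is far larger, expect its cultures to be only about a quarter CD133-positive at passage 3, against roughly two thirds for undiluted CSF. Growth in stem cell medium does not close the gap, and mixing the two would probably cost you purity. If you want the washings as insurance, give them separate flasks. Evidence is sparse and donors vary, so check both fractions from your own donors at matching passages.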